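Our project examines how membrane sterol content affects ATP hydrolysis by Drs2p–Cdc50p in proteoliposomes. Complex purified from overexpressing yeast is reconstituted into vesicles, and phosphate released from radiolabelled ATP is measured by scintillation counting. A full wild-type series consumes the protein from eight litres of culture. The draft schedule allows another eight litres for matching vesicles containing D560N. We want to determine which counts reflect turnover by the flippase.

The schedule will be amended to use E342Q for the control vesicles. D560N alters the phosphorylated aspartate and severely lowers expression of both Drs2p and Cdc50p, so eight litres are unlikely to cover the series. Vesicles made from that eluate would also be short of any ATPase that accompanies the complex, and low counts would not identify the responsible enzyme. E342Q disables dephosphorylation while preserving Cdc50p binding and normal yield.

1. We will grow small wild-type and mutant cultures together and probe equal amounts of total membrane protein for each subunit. Scarcity of both at this stage will be treated as an expression problem that purification changes cannot repair.

2. We will purify on a pilot scale and run eluates from equal culture volumes next to serial dilutions of wild type. Loading matched amounts of Drs2p would conceal a deficit.

3. We will define r as the mutant's yield of complex per litre divided by the wild type's. The required volume is 8/r litres, and an impractical volume will rule out that construct. No fold value is established for D560N, so it cannot be budgeted without this measurement.

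4. We will reconstitute the preparations identically. At each sterol level, vesicles will contain phosphatidylserine with or without phosphatidylinositol-4-phosphate. The difference in phosphate release rate will be taken as the complex's activity.

5. We will compare unstimulated rates per volume of equivalently prepared eluate used, because contaminants can contribute even when gels look clean. Concentrating a scarce mutant to match wild type could raise its background by roughly 1/r.

6. We will accept the control if both subunits match wild-type amounts, background is similar and lipid stimulation is absent. Failure to rescue a drs2 deletion strain will independently confirm inactivity.

E342Q should still become phosphorylated. Any later labelling experiment that needs a phosphoenzyme-free sample will therefore use D560N, grown at its separately calculated volume.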